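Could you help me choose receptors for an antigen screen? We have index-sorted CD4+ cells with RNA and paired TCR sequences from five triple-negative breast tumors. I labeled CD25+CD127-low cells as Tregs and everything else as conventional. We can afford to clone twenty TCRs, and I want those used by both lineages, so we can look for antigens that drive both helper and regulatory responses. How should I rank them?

Rebuild the candidate list before ranking it. Your conventional group includes CD25+CD127+ cells, which in breast tumors can resemble activated Tregs and carry many Treg clonotypes. Your top candidates could therefore lack helper members altogether.

Give those cells their own label. Since this pattern rests on few tumors, compare their FOXP3, CCR8, LAYN and CTLA4 with each patient's Tregs and CD25-negative cells. Then shortlist receptors found in both Tregs and transcriptionally conventional CD25-negative cells, ranking by the smaller cell count. List receptors shared only with Treg-like double-positive cells separately.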